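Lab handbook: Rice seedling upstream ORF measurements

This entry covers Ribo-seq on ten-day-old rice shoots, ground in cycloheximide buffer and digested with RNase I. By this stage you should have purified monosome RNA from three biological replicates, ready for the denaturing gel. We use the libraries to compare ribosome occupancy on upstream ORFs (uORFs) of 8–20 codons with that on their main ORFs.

1. **Excise about 20–38 nt.** The customary 27–36 nt slice loses vacant-A-site footprints (about 21–25 nt), which cycloheximide does not eliminate.
2. **Measure the short reads' share and periodicity.** They are usually minor but can approach half.
3. **Plot each size class, normalized separately.** Short reads can favor start regions; enrichment at stops and in leaders rests on one lab. Results elsewhere are mixed, so check ours.
4. **Report per-codon uORF-to-main-ORF ratios for long and combined reads.** Short uORFs consist mostly of those positions, so long reads alone probably understate their relative occupancy, perhaps only slightly.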